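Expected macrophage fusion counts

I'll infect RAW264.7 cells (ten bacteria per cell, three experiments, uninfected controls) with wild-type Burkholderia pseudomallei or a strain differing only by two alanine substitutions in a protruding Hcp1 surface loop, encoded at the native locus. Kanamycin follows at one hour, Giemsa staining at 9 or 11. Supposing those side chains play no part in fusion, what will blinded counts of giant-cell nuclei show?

A misleading result here would be a difference in fusion between the strains despite irrelevant side chains and clean uninfected controls. Those controls establish background multinucleation, but cannot reveal whether the two infections were equivalent.

Working backwards, one possible cause is that the substitutions disturb Hcp1 folding or assembly, disabling the secretion system that fusion requires. However, alanines in a protruding surface loop are usually structurally tolerated, and side chains needed for assembly would be playing a part in fusion, contrary to the supposition. Expression from the native locus, with no other change, also makes altered dosage or effects on neighbouring genes unlikely.

Another possibility is unequal progress of infection. Giant cells can grow appreciably between 9 and 11 hours, so comparing one strain at the earlier time with the other at the later time could create a difference. Comparisons at matched times remove this problem. Both strains receive the same inoculum and kanamycin treatment, and nothing about these substitutions suggests altered uptake or antibiotic susceptibility.

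The blinded counts should therefore show about the same proportion of nuclei within giant cells for mutant and wild type at each time point. Both should be well above the low uninfected background, and probably higher at 11 hours than at 9.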